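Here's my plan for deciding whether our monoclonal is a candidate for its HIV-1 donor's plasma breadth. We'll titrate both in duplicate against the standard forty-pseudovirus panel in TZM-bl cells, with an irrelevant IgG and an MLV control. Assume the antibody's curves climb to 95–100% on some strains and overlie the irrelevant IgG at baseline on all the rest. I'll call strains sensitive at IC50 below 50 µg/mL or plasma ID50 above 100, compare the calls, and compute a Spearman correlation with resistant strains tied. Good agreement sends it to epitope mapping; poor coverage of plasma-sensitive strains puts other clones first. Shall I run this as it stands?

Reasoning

The decision rests on whether an IC50 cutoff fairly represents the strains this antibody recognizes. My first concern would be incomplete neutralization, since some HIV antibodies plateau when envelope glycosylation or conformation varies among virions. A plateau near or below 50% could make a recognized strain look resistant. Here, though, the curves either reach 95 to 100% or match the irrelevant IgG, so there is no hidden group of partial responses to misclassify.

Next I wonder about false plasma breadth. Antiretroviral drugs or nonspecific toxicity can suppress the TZM-bl signal, but the MLV pseudotype is there to reveal activity unrelated to the HIV envelope. An ID50 threshold of 100 also avoids much of the background seen in concentrated plasma.

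The resistant strains will produce many ties. That coarsens the Spearman correlation, but tied ranks are an appropriate treatment, and the comparison of sensitivity calls shows coverage directly. Forty viruses in duplicate should be adequate for choosing which clone to study first.

Finally, plasma breadth can come from several antibodies, so a real contributor might cover only part of it, while a matching profile cannot prove that this clone supplies the circulating activity. Neither undermines the proposed decisions, since agreement only earns it mapping and poor coverage only lowers its priority.

I am fairly confident that this is a sound screen for candidacy. Yes, run it as it stands.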